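A hasty reader, seeing that a mutant of the immune sensor RIG-I pulls down extra RNA, would credit it with its usual viral catch plus a bonus. Yet that RNA scarcely stimulates reporter cells. Unable to release host RNA, the mutant probably has little capacity left for viral RNA. Incidental binding can come at the cost of intended binding.

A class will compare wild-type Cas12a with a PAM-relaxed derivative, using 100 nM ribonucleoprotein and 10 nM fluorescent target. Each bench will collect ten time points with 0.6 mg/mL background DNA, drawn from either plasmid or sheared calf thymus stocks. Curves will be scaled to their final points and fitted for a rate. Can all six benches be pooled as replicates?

These supposed repeats offer a finite pool of protein different distractions. The more absorbing the distraction, the less of the measured job gets done.

| RIG-I pulldown | Class experiment |
|---|---|
| Limited sensor | Limited Cas12a |
| Viral RNA | Fluorescent target |
| Host RNA | Background DNA |
| Total yield conceals lost activity | Scaling conceals lost product |

If thymus DNA captures more enzyme, those benches will cut less, yet their scaled curves could look normal. Scaling a flat trace would merely magnify noise.

Competitor DNAs of equal mass are not equivalent for Cas9. Sheared genomic DNA depresses wild-type amplitude far more than plasmid does, with little further change in fast rate, and can abolish detectable cleavage by relaxed variants. The mechanism is unsettled, and Cas12a needs its own check. Before the class, titrate each stock at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Fit the fraction of total target cleaved, reporting amplitude beside rate, and pool only benches sharing one stock and dose.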